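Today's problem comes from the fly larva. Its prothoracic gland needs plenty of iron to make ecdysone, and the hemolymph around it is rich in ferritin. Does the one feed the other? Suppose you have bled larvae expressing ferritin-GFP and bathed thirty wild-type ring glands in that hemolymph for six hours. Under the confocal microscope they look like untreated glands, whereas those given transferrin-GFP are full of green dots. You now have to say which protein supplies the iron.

Before you vote for transferrin, divide tags per carrier by iron atoms per carrier. Fly transferrin gives you about one. Ferritin, with probably a few tags around as many as 4,500 atoms, gives roughly a thousandth. The same delivery could be invisible. GFP might also obstruct receptor binding, although neither explanation is proven.

So ask a hungry gland whether it has been fed. Wild-type glands have nothing to recover from, so knock down AGBE in the gland. Its vesicles still traffic normally, but it lacks usable iron, and accumulated heme precursors glow red under ultraviolet light.

Culture these brain-ring gland complexes in Schneider's medium for 24–48 hours with hemolymph from iron-fed or iron-chelated donors. If red fluorescence and Alas transcript fall below medium-only levels, iron has arrived. You can implicate ferritin when that rescue requires iron-fed donors, persists after validated transferrin-1 knockdown in the donors, and cannot be reproduced with ferric ammonium citrate.

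Your case will be indirect, since other carriers remain possible and healthy glands may behave differently. But those dark images cannot rule ferritin out.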